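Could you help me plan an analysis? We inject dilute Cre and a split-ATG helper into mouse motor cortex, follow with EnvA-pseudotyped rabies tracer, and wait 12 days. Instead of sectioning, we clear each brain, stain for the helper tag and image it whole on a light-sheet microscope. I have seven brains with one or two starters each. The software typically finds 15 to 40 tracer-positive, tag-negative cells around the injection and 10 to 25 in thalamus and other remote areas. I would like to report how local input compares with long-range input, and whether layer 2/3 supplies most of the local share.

Some tag-negative cells near an injection are labelled without receiving anything from a starter. Even a split-ATG helper can leak enough TVA without Cre to admit properly pseudotyped tracer, apparently with too little tag to stain or glycoprotein to support distant spread. These cells can be as numerous as one starter's local inputs, so your software's totals could double the ratio.

1. Prepare several mice without Cre, using the same virus batches, doses and coordinates. Wait the same 12 days, since labelling accumulates, and clear, image and detect cells identically.
2. Count local non-starter cells (L) and remote cells (D) in each experimental brain, and local cells (B) in each control. Confirm that remote areas are empty in controls, and compare how far local labelling extends in the two groups.
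3. Calculate (mean L − mean B)/mean D, leaving D untouched. Resample animals in both groups for an approximate bootstrap interval. Avoid logarithms, because corrected counts may be zero or negative.
4. Take the highest control count, Bmax, and calculate (L − Bmax)/D for every brain. Where L does not exceed Bmax, keep the brain and report its local labelling as indistinguishable from background.
5. Where L exceeds Bmax, charge all background to the layer 2/3 count, C, using (C − Bmax)/(L − Bmax). Claim a majority only if this stays above one half.
6. Present raw, control and corrected values together. Until controls exist, call the raw ratio an upper estimate and make no claim of local dominance.

If a brain shows no clear starter, a few local cells and nothing remote, suspect background before starter death.

Subtraction will not tell you which cells are connected, and a few controls do not set a strict ceiling. Even whole-brain imaging describes only the small, possibly biased fraction of inputs that the tracer reaches.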